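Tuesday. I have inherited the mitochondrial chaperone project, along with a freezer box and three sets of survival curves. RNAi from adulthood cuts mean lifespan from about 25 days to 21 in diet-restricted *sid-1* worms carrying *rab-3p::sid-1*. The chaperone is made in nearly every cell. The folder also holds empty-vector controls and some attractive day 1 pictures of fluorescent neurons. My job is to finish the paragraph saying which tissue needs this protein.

These worms lived for three weeks, and my pictures cover one day. That matters because *rab-3* transgenes can light up the gut from around day 5, and the rescued strain may then silence genes there. Four days is about 16% of lifespan, which gut knockdown could plausibly deliver unaided. I know of no proof that this leak alters survival, and only a few lines have been characterized, so I need to test ours.

First, I'll age the reporter worms and image them on days 1, 5, 10 and 15, looking hardest at the back of the intestine. Old guts glow anyway, so nontransgenic worms of the same age go on every slide.

Second, a dark gut wouldn't clear the strain, since invisible expression can be enough for RNAi. I'll feed the actual lifespan strain *elt-2*, *bli-3* and *unc-112* clones to probe intestine, hypodermis and muscle, with wild type and the unrescued mutant for comparison.

Third, those developmental readouts could look clean if the leak starts late. I'll cross in a broadly expressed GFP, feed GFP RNAi, and compare neuronal and non-neuronal fluorescence with vector controls in old adults. This is the check I care about most.

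Fourth, plain *sid-1* mutants need all the same assays, plus a lifespan on chaperone RNAi, because their guts can retain some silencing. Unchanged survival would exclude that background effect, but would tell me nothing about where the transgene is active.

Fifth, I'll knock the chaperone down in *rde-1; nhx-2p::rde-1* worms on the same diet. If they lose a similar share of life, the intestine could account for our curves, though neurons might contribute too. If knockdown works and survival holds, neurons look much more likely.

Unless I can show lasting confinement or exclude the other tissues, my paragraph will read: "The chaperone is required in transgene-expressing cells, which may include the aging intestine. A neuronal requirement is possible but unproven."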